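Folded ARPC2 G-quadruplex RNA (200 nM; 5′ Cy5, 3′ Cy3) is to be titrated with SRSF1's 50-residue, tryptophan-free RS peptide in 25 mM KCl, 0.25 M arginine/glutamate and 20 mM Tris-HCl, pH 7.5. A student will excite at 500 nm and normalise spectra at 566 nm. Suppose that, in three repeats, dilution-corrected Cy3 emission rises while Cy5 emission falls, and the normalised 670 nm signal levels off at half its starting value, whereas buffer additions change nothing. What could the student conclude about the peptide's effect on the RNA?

Picture the folded quadruplex holding our two dyes close together. At 500 nm we mainly excite Cy3, which passes energy to Cy5. If the ends separate, Cy3 brightens and Cy5 dims.

Could the bound peptide simply quench the dyes while the RNA stays folded? The normalised ratio alone couldn't tell us, but we also have the dilution-corrected intensities. Quenching Cy5 emission would ordinarily leave Cy3 unchanged, and quenching both would lower both. Here Cy3 rises. The peptide also lacks tryptophan, the most obvious quenching residue.

Protein contact can brighten Cy3 by restricting its isomerisation, but that alone wouldn't lower Cy5 emission. We would need two separate, opposing dye effects that together halve the ratio, which is much less likely than reduced energy transfer. Exciting Cy5 directly would be an easy confirmation. The buffer additions already rule out an effect of the additions themselves.

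The student can therefore conclude that the RS peptide binds the RNA and reduces FRET in a saturable way, most likely by unfolding or substantially opening the quadruplex so that its ends move apart. We shouldn't translate half the signal into half the molecules unfolded, because the ratio is nonlinear and peptide-bound RNA may retain some FRET.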